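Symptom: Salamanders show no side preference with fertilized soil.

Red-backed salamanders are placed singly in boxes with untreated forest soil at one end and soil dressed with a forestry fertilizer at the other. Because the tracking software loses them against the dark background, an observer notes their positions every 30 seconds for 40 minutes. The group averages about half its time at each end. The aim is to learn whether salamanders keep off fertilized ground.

Possible cause: The session may end before a preference emerges. Amphibians can remain motionless after release and choose resting sites much later. A 40-minute null result is inconclusive, and its confidence interval cannot exclude strong avoidance afterward.

Remedy: Extend observation to about 24 hours, using an infrared camera during darkness. Read positions by eye from one image every 15 to 60 minutes. Sparse scoring changes average occupancy very little, although weak effects become harder to detect. Denser scoring cannot replace missing hours.

Use more than 16 animals if possible, and ignore positions in a narrow boundary strip. For each salamander, divide fertilized-side records by the total from both sides and multiply by 100. Test these values against 50% with a Wilcoxon signed-rank test.

Verification: This advice derives from one toad species on sand, so check the timing in your salamanders. Confirm that they sampled both ends, graph hourly and cumulative occupancy, and continue longer if the estimate has not steadied. Even clear avoidance in boxes does not demonstrate protection in a forest.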